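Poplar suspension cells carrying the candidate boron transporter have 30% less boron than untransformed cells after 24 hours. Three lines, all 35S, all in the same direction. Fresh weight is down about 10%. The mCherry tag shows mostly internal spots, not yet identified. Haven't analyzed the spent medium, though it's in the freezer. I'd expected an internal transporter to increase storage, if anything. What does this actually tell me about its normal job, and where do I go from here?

Your result suggests the protein can promote boron export when overexpressed, but it doesn't yet establish its normal job. Internal spots needn't mean storage, since loading boron into Golgi or endosomal vesicles could lead to its secretion. Alternatively, a small plasma membrane pool may do the work. Arabidopsis BOR1, for example, is endocytosed when boron is plentiful, as it is in standard MS medium.

Three agreeing lines make insertion effects unlikely, but 35S or the tag could misplace the protein. If the spots are Golgi, excess transporter could spill to the surface and export boron, though that needs testing. Reduced uptake or less wall-bound boron could also explain the drop, particularly with growth affected.

I'd next measure efflux directly. Load cells with boron-10 enriched boric acid, rinse briefly, and sample release into boron-free medium over an hour, most densely in the first ten minutes. Include an empty-vector line, account for starting content and dry weight, and use plasticware because borosilicate glass leaches boron. Faster fractional release supports export. If release is unchanged, compare short-term uptake and wall-bound boron. Before analyzing the frozen medium, calculate the expected difference, which may vanish against the boron supplied.

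Alongside that, identify the spots with Golgi and endosomal markers plus FM4-64, at low and high boron. Relocation to the surface at low boron would suggest a BOR1-like exporter. Faint surface signal is easily missed beside bright spots, so check protoplasts with a plasma membrane marker. Establishing its normal role will then take native expression data and a knockout. Judge rescue in at least two native-promoter lines, because deleting and overexpressing a Golgi transporter can both raise efflux, making a working 35S construct look inactive.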